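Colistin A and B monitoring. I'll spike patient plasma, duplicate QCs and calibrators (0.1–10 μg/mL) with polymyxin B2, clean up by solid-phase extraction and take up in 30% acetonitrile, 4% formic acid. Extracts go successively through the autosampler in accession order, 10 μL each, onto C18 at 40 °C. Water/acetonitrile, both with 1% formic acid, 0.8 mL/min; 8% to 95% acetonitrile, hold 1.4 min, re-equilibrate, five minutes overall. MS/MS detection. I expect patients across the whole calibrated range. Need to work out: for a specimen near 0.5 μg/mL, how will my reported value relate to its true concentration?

Your detector responds to ions with the selected precursor and fragment masses at colistin's retention times, so consider what a colistin-free specimen could show. Polymyxin B2 is about 20 and 34 Da heavier than colistin A and B, readily distinguished even when multiply charged. The more credible source is real colistin left from the previous injection, since it sticks to surfaces and accession order will sometimes put a low specimen after a high one.

After a 10 μg/mL sample, raising 0.5 by 15% would take 0.75% carryover. Your conditions work against that much. The strong formic acid keeps the peptide soluble and suppresses binding to silanols, the acetonitrile in the extract limits hydrophobic adsorption in the injector, and each run includes a full gradient and about 1.1 mL of wash. At a rough 0.1% carryover, you would add 0.01 μg/mL, or 2%. That matters more at your lowest calibrator than at 0.5. A blank after the top calibrator showing under 20% of the lowest calibrator's response would bound the error at about 4%.

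Plasma components could also hide signal by suppressing ionisation, but extraction and a closely related internal standard should leave only a small error in the ratio. Finally, in patients given colistimethate, hydrolysis after collection makes authentic extra colistin. This can matter if prodrug-rich specimens sit warm or in acid, but the usual pre-dose sampling, cold handling and prompt analysis keep it limited.

I would expect your specimen to report close to its true concentration, within roughly 10 to 15%, or about 0.43 to 0.57 μg/mL. Running in accession order should not materially inflate it.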